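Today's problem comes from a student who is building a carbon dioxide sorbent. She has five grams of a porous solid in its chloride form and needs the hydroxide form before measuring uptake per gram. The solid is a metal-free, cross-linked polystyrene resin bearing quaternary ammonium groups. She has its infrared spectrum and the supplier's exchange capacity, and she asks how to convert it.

Most of you would reach for aqueous KOH, and here you would be right.

Recall when that choice causes trouble. In the cobalt benzobistriazolate framework Co2Cl2(bbta), KOH can leave cobalt hydroxide mixed with the product, probably by stripping metal from the linker. That dead weight lowers uptake per gram. There you would use three day-long soaks in fresh 1 M aqueous ammonia at room temperature, at 1 mL per mg. Experience with that framework varies among labs, so you would also verify purity by diffraction and elemental analysis.

Now look at what her solid is made of. It contains no metal, so it cannot shed a metal hydroxide. Ammonia would only make this exchange less efficient.

She should pack the resin in a column and pass 1 M KOH through at room temperature. When a sample of effluent, acidified with nitric acid, stays clear with silver nitrate, she can stop. Then she rinses with carbon dioxide-free water until the washings are nearly neutral and keeps the resin sealed from air.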